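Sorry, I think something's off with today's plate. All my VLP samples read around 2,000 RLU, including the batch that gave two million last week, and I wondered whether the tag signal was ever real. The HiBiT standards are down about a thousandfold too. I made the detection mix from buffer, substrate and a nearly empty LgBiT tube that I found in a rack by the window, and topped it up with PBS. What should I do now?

The detection mix is almost certainly the problem. Your standards fell by the same factor as your samples, so this plate gives you no reason to doubt last week's signal. The likeliest cause is too little active LgBiT, since that tube may have sat warm and the PBS diluted whatever remained. Degraded substrate or a changed reader setting is less likely.

1. Make fresh mix using properly stored LgBiT. For the Promega lytic kit, dilute LgBiT 1:100 and substrate 1:50 in room temperature lytic buffer, with no PBS.
2. Before using more sample, test a blank, a HiBiT standard and last week's batch with both the old and fresh mixes. Add a volume of mix equal to the sample, shake, and read after 10 minutes.
3. If the fresh mix restores the signal, discard the old mix and the stray tube, then rerun the samples with a full standard curve.
4. If both mixes read low, check that the gain, integration time and filters match last week's, then try new substrate.

Mark today's plate as a failed run, since rescaling it would be unreliable. If there is no good LgBiT in the lab, keep your samples at −80 °C until more arrives. Spin the new tube briefly before opening and store it at −20 °C, ideally in small, dated aliquots.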